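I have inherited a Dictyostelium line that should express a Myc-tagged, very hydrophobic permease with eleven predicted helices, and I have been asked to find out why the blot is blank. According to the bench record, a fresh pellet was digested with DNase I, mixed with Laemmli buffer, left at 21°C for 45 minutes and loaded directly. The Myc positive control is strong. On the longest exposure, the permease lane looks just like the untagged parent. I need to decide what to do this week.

With a protein this hydrophobic, I would suspect sample preparation if the lysate had been warmed. Even 37°C can make one multipass protein disappear while others blot well, and that would call for a fresh room-temperature preparation before anything else. But this sample sat at 21°C and went straight onto the gel, so warming cannot explain the blank. I will get on with ordinary troubleshooting: anti-Myc immunofluorescence alongside the parent line, other extraction and transfer conditions, and checks of the construct and its transcript.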